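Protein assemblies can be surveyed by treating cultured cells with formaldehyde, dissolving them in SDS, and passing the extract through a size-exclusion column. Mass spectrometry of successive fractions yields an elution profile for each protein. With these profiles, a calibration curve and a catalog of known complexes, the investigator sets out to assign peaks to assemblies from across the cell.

Catalog masses apply only where crosslinking has succeeded, because SDS separates unlinked subunits. Even 6% formaldehyde for 30 minutes can leave the small mitoribosomal subunit and matrix-facing Complex I largely monomeric while preserving cytosolic and many membrane complexes.

Before assigning peaks, test a known complex in every compartment, counting the mitochondrial matrix separately. Divide apparent mass by monomer mass for each subunit. If the values cluster near one although the complex is intact natively, crosslinking was probably inadequate, and the native profile should be used. Support for generalizing is limited, so test other matrix complexes likewise.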